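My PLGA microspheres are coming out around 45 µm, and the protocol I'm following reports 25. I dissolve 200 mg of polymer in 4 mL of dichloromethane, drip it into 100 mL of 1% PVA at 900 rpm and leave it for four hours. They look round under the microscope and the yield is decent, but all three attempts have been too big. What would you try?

I'd stir faster first, since droplet size is mostly set by shear in the first few minutes, and 900 rpm with your stirrer, bar and vessel may give much less than it did with the authors'. Round particles and a decent yield suggest the rest is working.

Change one thing at a time, in this order:

1. Raise the speed to about 1,400 to 1,500 rpm, which typical scaling suggests should get you near 25 µm. Magnetic stirrer models can give different sizes at the same setting, so tune the speed on one plate and keep to it. If the bar skips or draws in air, use an overhead impeller, ideally with baffles.
2. Thin the polymer solution to 200 mg in 6 to 8 mL of dichloromethane so it breaks up more easily. Check your PLGA grade against the protocol too, as higher molecular weight tends to give larger spheres.
3. Increase the PVA to 2% to limit merging. An 87 to 89% hydrolyzed grade stabilizes droplets much better than a fully hydrolyzed one.

To see which you need, examine a drop at 5 and 30 minutes. Droplets that start large need more shear or a thinner solution, while droplets that grow need better stabilization. Allow for considerable shrinkage as the solvent leaves, and keep the addition time constant.

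If stirring won't get you there, homogenize for a minute at around 3,000 rpm, then stir for four hours as usual.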